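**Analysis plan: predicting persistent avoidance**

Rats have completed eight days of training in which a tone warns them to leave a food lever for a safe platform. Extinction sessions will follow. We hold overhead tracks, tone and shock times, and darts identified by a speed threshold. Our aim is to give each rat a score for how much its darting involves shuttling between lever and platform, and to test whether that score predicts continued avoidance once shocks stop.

The score will be based on the track surrounding each dart. Rats accelerate before reaching threshold and slow before stopping, so a dart lasting 0.3 s at 25 cm/s spans only 7.5 cm of what may be a full crossing. Scoring that fragment alone could make a habitual shuttler appear to stay at the platform, and the prediction would inherit the error.

1. We will merge detections less than 0.8 s apart. Dart counts, speeds and durations will come from these bouts without extension.

2. We will extract each track from onset minus 1 s to offset plus 1 s, and plot the approach, dart and aftermath in separate colors.

3. Each dart will receive two labels, one for the bout and one for the extended track. The categories are platform, lever, both and neither. A single-zone label may include neutral floor.

4. Because support for exactly 1 s is limited, we will check when dart-aligned speed returns to baseline, inspect video, and repeat with 0.5 and 2 s. Windows overlapping shocks or neighboring darts will be flagged.

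5. Any longer window tends to touch more zones. We will therefore also label non-dart windows of equal length, matched for rat, cue period and starting zone.

6. For each labeling, we will fit the multilevel multinomial model log[P(category)/P(neither)] = day + rat-specific intercept and day slope. Any group comparison will add group and its interaction with day. We will interpret predicted probabilities, since coefficients can mislead if “neither” is rare.

7. The shuttling score will be each rat's predicted probability of “both” on the final training day, using extended tracks. We will describe a movement as directed toward safety only when lever precedes platform.

8. We will regress platform time during extinction on this score and report the bout-only version alongside it. If they disagree, conclusions about routes will rest on the extended version, since the bout shows only where the rat moved fast.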